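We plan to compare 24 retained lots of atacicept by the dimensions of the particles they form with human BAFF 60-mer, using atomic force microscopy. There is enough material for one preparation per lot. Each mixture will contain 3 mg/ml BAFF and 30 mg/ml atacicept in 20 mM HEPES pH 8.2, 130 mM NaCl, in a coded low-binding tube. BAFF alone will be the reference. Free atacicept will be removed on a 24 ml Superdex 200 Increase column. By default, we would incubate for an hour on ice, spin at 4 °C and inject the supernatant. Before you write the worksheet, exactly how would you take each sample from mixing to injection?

Let's count binding sites first. At about 17 kDa per subunit, BAFF supplies roughly 175 µM sites. Atacicept, at about 73 kDa, is roughly 400 µM dimer, so our tenfold mass excess is only a little over two dimers per site. We are mixing a bivalent binder with a 60-valent particle at high concentration, which invites cross-linking. Excess atacicept and binding of both arms to one particle favor discrete complexes, but only a few bridges per particle are needed to build a network.

The buffer is not a concern, since pH 8.2 favors the 60-mer. The column should readily separate complexes near the void from free atacicept, and tube adsorption is negligible at these concentrations.

The spin is where we could be misled. If complexes precipitate during the hour, we would pellet them and image an unrepresentative soluble remainder, or nothing, with no second preparation. BAFF alone cannot cross-link this way, so the reference would look fine. Ice offers little protection, because chilling often promotes precipitation or phase separation of concentrated, multivalent protein complexes. We are inferring that from general behavior and do not know the temperature dependence of this pair. However, binding at these concentrations should take seconds, and purified proteins should tolerate a few minutes at room temperature, so a long, cold hold buys us nothing. We still need to clarify the sample to protect the column.

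Losing the complexes to the pellet is a real enough risk to change the default. We would prepare each sample only when the column is ready, bring both solutions to room temperature, and add BAFF into atacicept with immediate, gentle mixing so that atacicept stays in excess. After five minutes, we would spin briefly at room temperature and inject straight onto a room-temperature column, treating the reference identically. We would first rehearse this with non-study atacicept, checking BAFF recovery before committing any lot, and keep every spun tube so that any pellet can be analyzed.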